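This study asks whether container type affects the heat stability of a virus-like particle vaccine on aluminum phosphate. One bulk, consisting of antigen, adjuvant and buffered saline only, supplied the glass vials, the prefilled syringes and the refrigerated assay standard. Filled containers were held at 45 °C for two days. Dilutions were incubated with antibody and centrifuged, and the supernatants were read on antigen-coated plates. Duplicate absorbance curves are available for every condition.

A single standard will serve both container groups. Separate references become necessary when a soluble ingredient such as thimerosal reaches the coated plate and gives some formulations a different maximum signal or slope. Here, everything comes from one preservative-free bulk, so the standard already matches every sample.

We will fit a four-parameter logistic model to the standard and share its plateaus and slope across all samples, with routine checks of fit. Native antigen remaining will be reported as 100 × standard EC50/sample EC50, where EC50 is the midpoint concentration. Vials and syringes will be compared within the same run.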